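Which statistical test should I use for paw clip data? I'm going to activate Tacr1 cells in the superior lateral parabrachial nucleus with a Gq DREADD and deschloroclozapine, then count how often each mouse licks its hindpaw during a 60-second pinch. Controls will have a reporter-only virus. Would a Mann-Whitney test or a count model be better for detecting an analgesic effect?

Neither can establish analgesia from those counts. Exciting these cells reduces licking bouts, and so does inhibiting them. With excitation, though, mice shake the paw nearly twice as long and are still licking minutes after the pinch. It remains open whether they feel more pain or just defend themselves differently.

Get a blinded scorer to time shaking alongside licking, and continue past clip removal for a fixed window longer than control recovery (try five minutes). Analyze the periods separately. If shaking or late licking rises, report a heightened response.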